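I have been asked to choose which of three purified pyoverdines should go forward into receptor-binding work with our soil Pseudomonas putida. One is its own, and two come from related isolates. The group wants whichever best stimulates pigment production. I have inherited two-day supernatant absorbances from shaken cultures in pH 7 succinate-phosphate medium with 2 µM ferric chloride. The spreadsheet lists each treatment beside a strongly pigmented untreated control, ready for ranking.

A quick ranking could select a pyoverdine that merely starves the cells and reject the real inducer as an inhibitor. The ferric control is already producing heavily. A usable pyoverdine relieves its iron shortage and can lower output, while an unusable one withholds iron and keeps output high.

Above all, I need new cultures with a repressed baseline. Fresh 2 µM ferrous sulfate can provide one for two days of shaking, with no chelator, even though Fe(II) oxidizes.

I will start with acid-washed flasks of phosphate-buffered medium containing 4 g/L succinic acid at pH 7 and no iron. Each candidate goes in at 1, 5 and 10 µM, with undosed flasks as references. Only then will I add iron, so the pigments can bind it before it precipitates. The stock is 27.8 mg FeSO₄·7H₂O per 100 mL, made on the spot, filtered at 0.2 µm and used at 2 mL per liter. A parallel ferric set will link back to the spreadsheet.

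After a light inoculation and two shaken days at room temperature, I will measure supernatant A400 over 1 cm. Dividing by 0.019 and taking away the dose estimates micromolar new pigment.

Before ranking, I want to see the ferrous references grow with barely any pyoverdine. The precedent is only one strain in one medium, so I may have to titrate to the minimum repressing iron level. I will also check that 1 µM iron represses alone, since that much is left unbound at my lowest dose. Induction there would then be hard to blame on sequestration.

Finally, I will test directly whether each foreign pigment supports growth, including growth of a mutant lacking the native pyoverdine receptor if we have one. A pigment that feeds that mutant becomes my iron-delivery control. I will recommend the usable candidate that raises synthesis clearly beyond the controls, with receptor involvement still to be established.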